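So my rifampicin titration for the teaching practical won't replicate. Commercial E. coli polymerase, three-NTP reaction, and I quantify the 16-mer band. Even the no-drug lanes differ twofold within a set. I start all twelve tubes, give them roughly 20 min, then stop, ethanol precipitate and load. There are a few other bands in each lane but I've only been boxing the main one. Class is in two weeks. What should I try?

Drop the ethanol precipitation first, since erratic recovery of a 16-mer is the likeliest cause.

1. Stop with an equal volume of formamide loading buffer containing excess EDTA, heat and load directly. If you must precipitate, add glycogen and a labeled recovery oligo.
2. Use one master mix, and stagger starts and stops so every tube gets exactly ten minutes. Preincubate polymerase with rifampicin for five minutes before adding DNA and NTPs, keeping solvent constant.
3. If longer bands vary, suspect readthrough. Count them with the 16-mer and try purer NTPs. Exclude short abortive products, which persist with rifampicin.

Before titrating again, run six no-drug reactions, loading half of each directly and precipitating the rest. If only the precipitated halves scatter, you have your answer. If both do, check pipetting and loading.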